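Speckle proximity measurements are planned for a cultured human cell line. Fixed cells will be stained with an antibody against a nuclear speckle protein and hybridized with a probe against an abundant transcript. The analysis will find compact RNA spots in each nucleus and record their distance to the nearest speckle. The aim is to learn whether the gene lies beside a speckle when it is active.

A spot appears wherever enough probe is concentrated, whether or not the gene is there. In fetal pig muscle, most single H19 spots are far from both alleles. Our bet is that this RNA drifts off and piles up elsewhere. A similar displacement in your line would make the speckle distances describe the wrong object.

1. Detect the RNA in undenatured cells, stabilize the signal, then denature and hybridize a DNA probe for the gene in another colour. This shows transcript and locus together.
2. Process a transcript known to stay at its gene alongside it, to show what a good tag looks like.
3. Pretreat one slide with RNase, because genuine RNA spots should disappear.
4. In 50–100 nuclei, measure 3D distances between spot centres and the nearest allele centres. A 1 µm limit is a workable definition of adjoining.
5. If many spots are distant, drop that probe as a tag. We'd give an intron-only probe the first shot, and check it too.
6. If spots are RNase-sensitive and adjoin about as often as the reference's, measure speckle distances from the tagged DNA. Otherwise, report RNA-to-speckle distances only.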